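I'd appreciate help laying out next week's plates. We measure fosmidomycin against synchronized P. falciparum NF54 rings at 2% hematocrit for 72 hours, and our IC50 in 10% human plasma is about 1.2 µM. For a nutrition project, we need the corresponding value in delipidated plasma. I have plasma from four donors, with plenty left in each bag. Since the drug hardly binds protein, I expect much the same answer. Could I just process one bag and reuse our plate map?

Most people would reuse the old dilutions, check that untreated parasites grow, and compare with the historical IC50. However, normal growth hides the difference that matters. When fosmidomycin blocks isoprenoid synthesis, parasites phosphorylate external prenols to keep prenylating proteins. Even 10% plasma provides enough lipid, probably geranylgeraniol, to protect them. Expect delipidation to lower your IC50 roughly threefold.

1. Divide every bag into a whole portion and a portion for extraction, so that donor differences cannot mask the shift.
2. Dialyze out the solvent. Give the delipidated medium 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. These support growth but do not replace prenols.
3. Center that arm on 0.4 µM, with twofold steps from 0.025 to 6.4 µM. Adjust after a pilot until you see both plateaus.
4. Assay each pair together. Calculate IC50(whole)/IC50(delipidated) for each donor, average the logarithms, and convert back to a fold change.
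5. Confirm salvage in an arm with 5 µM geranylgeraniol. Extend its drug range upward, allowing for a rise of around fifteenfold in albumin medium. This dose is sufficient for rescue, but much less may also protect.
6. Include a prenol kinase knockout if you can obtain one. Extend its range well downward, since it may be around ten times more sensitive in plasma. It should show no rescue and little response to delipidation. If both lines shift alike, look for another cause, such as leftover solvent.

Do not describe your new IC50 as salvage-free. Prenols may survive extraction or come from erythrocytes, and switching to lipid-rich albumin would also supply geranylgeraniol.

The threefold estimate rests on limited evidence, so let your own paired ratios replace it. It should not be carried over to other drugs, and an effect on patient treatment has not been established.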